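Calling a protein absent when its "unique" peptides still show up

In shotgun mass spectrometry of a large family of similar proteins, samples lacking one member's gene can still yield peptides assigned only to that member. For at least one snake venom metalloproteinase, in samples run separately, these peptides cover just under half of the scorable sequence in its metalloproteinase domain. Scorable sequence leaves out stretches shared with relatives or never detected in any sample. Clear positives have nearly complete coverage of it and far higher counts of the same peptides. The usual two-peptide rule would call the missing protein present, and requiring zero peptides for absence would hide a real difference between samples.

The source of these peptides is unproven. Carryover and misassignment from relatives are possibilities, but the peptides could also really be in the sample, made from a partial gene or an unannotated relative. In any case, a few unique peptides do not establish an intact protein.

For samples run separately, a workable default is to compare both coverage of the scorable sequence and the abundance of the same peptides across samples. Treat patchy coverage with trace signal as probable absence, although this cannot separate absence from very low expression. Whether coverage adds anything to abundance alone is unproven. To guard against poor loading or a bad run, repeat the analysis for an abundant family member expected in every sample. Confirm representative calls with genomic sequencing, full-length transcripts or a specific antibody.

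The coverage test does not carry over to tandem mass tag (TMT) batches that mix positives and negatives, where an absent protein can show nearly all its peptides detected in the batch. There, compare intensities against known negatives in the same batch and confirm independently. Positives are typically about ninefold stronger, but only two- to threefold for weak peptides or in some batches.

Negatives may have signal, but some knockouts in other protein families yield no unique peptides at all. With a new target, allow for background until you have checked. Run a strong positive, your usual washes, and then a known negative that still contains the related proteins. Search these and your real samples with the same settings, with match-between-runs off. If the negative has no unique peptides, ordinary peptide rules may be enough for that target in separate runs. If it has some, use their coverage and abundance as background. Call the protein present only in samples clearly above that level, and settle borderline cases by DNA, RNA or antibody.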